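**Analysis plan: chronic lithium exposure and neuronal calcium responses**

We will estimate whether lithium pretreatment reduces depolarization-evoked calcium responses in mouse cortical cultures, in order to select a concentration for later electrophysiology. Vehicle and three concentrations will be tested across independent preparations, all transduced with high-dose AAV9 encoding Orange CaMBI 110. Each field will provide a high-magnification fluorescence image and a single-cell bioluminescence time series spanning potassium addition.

All groups will be scheduled for day 4 after transduction, including backups, which will be transduced separately. Waiting for greater brightness risks extensive sensor aggregation by day 5. Cells with puncta still fluoresce but are dimly luminescent and unresponsive, which could mimic or mask inhibition by lithium. As this timing is provisional, daily puncta counts from day 3 will confirm it. Heavily punctate preparations will be repeated with earlier imaging. A scorer blind to treatment and responses will exclude punctate cells. We will report exclusions by group and select the concentration using diffuse cells alone.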